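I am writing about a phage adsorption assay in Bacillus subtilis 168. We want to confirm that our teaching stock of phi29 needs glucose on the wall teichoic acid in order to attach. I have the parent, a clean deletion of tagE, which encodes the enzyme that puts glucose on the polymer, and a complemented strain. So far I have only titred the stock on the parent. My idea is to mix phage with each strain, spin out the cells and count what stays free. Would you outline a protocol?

Your design is suitable as it stands. The time to worry is when a sugar has been removed indirectly, by deleting an enzyme that makes its precursor. That block can be leaky, and a cell wall has so many potential binding sites that a small remainder might capture a low dose of phage. Resistance on a plate would not then guarantee a lack of binding.

You have deleted the transferase itself. Whatever UDP-glucose the cells contain, they cannot use TagE to attach it, so you can treat the strain as lacking this decoration and proceed normally.

1. Grow all three strains to mid-log phase in the same medium, inducing the complementing gene if necessary. Adjust them to equal cell densities.
2. Add phage at about one particle per hundred cells. Put the same amount in a tube of cell-free medium to measure losses unrelated to adsorption.
3. Incubate at 37°C and sample at short intervals over about ten minutes, before progeny phage can appear. Use a pilot with all three strains to settle the timing.
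4. Dilute each sample at once into cold medium and pellet the cells.
5. Titre the supernatants on lawns of the parent.
6. At each time, calculate the fraction adsorbed as 1 − (free phage with cells / free phage without cells).
7. Repeat with at least three independent cultures. Score a strain as non-adsorbing only if its counts match those of the cell-free tube within the variation between runs.

If the parent removes phage from the liquid, the deletion does not, and complementation restores binding, take the straightforward reading that attachment requires the glucose under these conditions. Limit the claim to adsorption over the period you sampled, since longer-term growth with phage is a separate measurement. There is no reason to add precursor mutants or to search for leftover glucose before you begin.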